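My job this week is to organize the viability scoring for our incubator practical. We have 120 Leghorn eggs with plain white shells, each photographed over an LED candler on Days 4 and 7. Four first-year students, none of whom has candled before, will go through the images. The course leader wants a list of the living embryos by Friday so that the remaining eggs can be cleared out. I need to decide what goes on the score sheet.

I will use the ordinary poultry rule, scoring a branching network of vessels as alive and a blood ring as dead. That rule becomes risky when pigment or spots hide fine detail in photographs, because novices then mistake unseen vessels for death and are better served by the air-cell boundary. These shells are plain white, so vessels should show clearly by Day 7, and their absence means something.

The sheet will have four choices. Distinct red vessels spreading from a dark embryo mean alive. A blood ring, or a stalled embryo with collapsed vessels, means dead. An egg that is clear on both days is infertile or died very early. A badly focused or badly exposed picture is unreadable and gets retaken.

I will show the students an example of each and have two of them score every egg independently, comparing Day 7 with Day 4 for growth. Then I will candle the disagreements and proposed discards myself and send in the list.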